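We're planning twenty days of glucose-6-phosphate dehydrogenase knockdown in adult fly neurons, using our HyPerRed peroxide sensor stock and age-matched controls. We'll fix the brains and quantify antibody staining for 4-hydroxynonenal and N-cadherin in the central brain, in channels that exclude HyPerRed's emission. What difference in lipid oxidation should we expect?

A reporter housed for weeks in metabolically impaired cells gives me pause, because a treatment that disables a reporter can mimic a drop in its target. HyPerRed can go dark after prolonged knockdown, probably through redox imbalance, making stressed brains look unstressed.

To mislead you, however, its fluorescence would have to enter your measurement. Both of your signals come from antibodies applied after fixation, and neither channel collects the sensor's light. It may well fade without changing your answer.

Expect more lipid oxidation in the knockdowns, although the evidence is too limited to promise a size. Go ahead as planned, dividing 4-hydroxynonenal by N-cadherin in the same defined region of each brain.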